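A hearing researcher would naturally expect a brain following a pulsing tone to respond at its central frequency. Yet some healthy listeners, for uncertain reasons, register only at a weaker side frequency, and testing the centre alone misses them.

Biochemists likewise expect two partner proteins each to pull the other out of an extract. Real membrane partners often manage only one direction, possibly because a tag is buried. Both tests turn an expected trait into an entry requirement.

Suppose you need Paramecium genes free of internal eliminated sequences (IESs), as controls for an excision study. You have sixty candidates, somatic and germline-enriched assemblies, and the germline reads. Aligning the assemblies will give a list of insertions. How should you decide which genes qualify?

The tempting requirement, that one TA-bounded cut explain each insertion, also excludes real cases. Two IESs a few retained bases apart align as one gap, and a single cut removes their spacer and fails. Like the overlooked listener, the gene scores negative, so it enters your controls. Here the repair is a second, equally exact test.

1. Keep rejected insertions, and add sites found only by clustered read-alignment ends.
2. Seek two nearby somatic TAs, even one base apart, and the same motif inside the insertion.
3. Call a tandem pair if both parts are TA-bounded, each reaches about 26 bp, and removing both restores the somatic sequence exactly.
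4. Confirm with reads across the spacer and outer junctions, and exclude genes with confirmed or ambiguous pairs, as well as those with a single IES or any insertion or read-end cluster that remains unexplained.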